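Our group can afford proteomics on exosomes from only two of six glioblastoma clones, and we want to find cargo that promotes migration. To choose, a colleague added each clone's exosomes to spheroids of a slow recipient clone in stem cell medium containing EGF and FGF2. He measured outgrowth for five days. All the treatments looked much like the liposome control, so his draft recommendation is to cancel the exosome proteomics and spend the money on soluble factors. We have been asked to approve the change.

The budget should wait, because this screen could have missed active exosomes from all six donors. The recipients were making their own exosomes while bathed in strong growth factors, and may have been unable to respond to more. Select donors by how well they restore migration after the recipients' secretion has been reduced.

First, titrate GW4869 in the recipient clone, including 10–20 µM, and choose a dose that preserves viability for all five days. Verify that vesicle release per cell drops. Expect a third or more to remain, since other production routes stay open. If no tolerated dose reduces release, this assay cannot guide the purchase.

Next, repeat the screen with equal DMSO in every well. Each run needs vehicle with liposomes (A) and GW4869 with liposomes (C). Each donor needs vehicle with its exosomes (B) and GW4869 with its exosomes (D). Harvest from untreated donors, and give 10 µg/mL of exosomal protein at plating and every 48 hours. Maintain the inhibitor, image daily, and divide areas by their time-zero values.

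Rank the donors on D − C across independent experiments. Where A − C shows clear inhibition, also give the fraction recovered, (D − C)/(A − C). Test (D − C) − (B − A) to learn whether suppression exposed a response that ordinary addition concealed.

Before paying to search for distinctive cargo, add an equal amount of the recipient's own exosomes under inhibition. If they rescue just as well, the activity may be common to all these vesicles. A mock isolate from cell-free medium, a proliferation measurement and a run with less growth factor are also sensible. If migration falls and nothing restores it, check with RAB27A knockdown, because GW4869 disturbs ceramide metabolism and might slow cells for unrelated reasons.

This approach has narrow experimental support, and saturation is still a proposed explanation. Even so, reproducible rescue would justify shortlisting a donor, on the understanding that its exosomes sustain migration in depleted recipients and may not accelerate untreated ones.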